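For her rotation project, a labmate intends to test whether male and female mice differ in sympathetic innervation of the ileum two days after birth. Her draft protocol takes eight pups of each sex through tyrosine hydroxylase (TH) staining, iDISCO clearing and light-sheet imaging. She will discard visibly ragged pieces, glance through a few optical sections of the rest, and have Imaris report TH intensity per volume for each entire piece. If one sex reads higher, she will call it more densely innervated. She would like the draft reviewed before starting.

Inspect a 3D surface reconstruction of all sixteen samples, measure only wall that has both plexuses complete, and keep incoming axon bundles out of the measurement.

The draft's weakest point is its screen for damage. Ileum prepared this way from neonatal mice can be short of part of its outer wall while seeming intact to the eye and very nearly intact in micrographs. Because the myenteric plexus runs between the two muscle layers, those areas lack one of the two networks she means to measure. An entire-piece outline also takes in the bundles approaching through the mesentery, which give off intense fluorescence.

The basis for both concerns is what can be seen in the images, with neither contribution put into numbers. Bundles may add to the reading, and absent plexus may take from it. Since faint muscle disappears along with the plexus, a damaged piece could also hold steady or gain in intensity per volume. An ordinary-looking value is thus no assurance of a complete wall, whereas trimming matches the anatomy whichever way the error runs.

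The analysis section should be replaced with these steps.

1. Acquire autofluorescence with each TH stack, and code the files to conceal sex.
2. Create the tissue surface in Imaris from the autofluorescence channel.
3. Turn the surface through every view, marking where outer wall is lacking and submucosal plexus is exposed.
4. Select only regions that retain the full myenteric and submucosal plexuses. A piece with a local gap can still supply its complete regions.
5. Cut incoming bundles out of the selection, followed by mucosa and anything in the lumen.
6. Export summed TH intensity and volume for the selection, and divide the first by the second.

The revision costs manual work and some tissue. She should add the autofluorescence channel to her imaging booking now and base the comparison between sexes on the trimmed values.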